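Sensor designers naturally assume that adding a targeting peptide will send a working probe into an organelle. An NADPH sensor with a long linker defies this, remaining outside chloroplasts and mitochondria until the linker is shortened. The cause is unknown, but it shows that a valid address can accompany failed delivery.

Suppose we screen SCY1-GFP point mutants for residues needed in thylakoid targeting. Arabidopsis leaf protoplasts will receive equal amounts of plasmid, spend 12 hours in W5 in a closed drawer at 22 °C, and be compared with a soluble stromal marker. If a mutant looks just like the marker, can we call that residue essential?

The mutant, like the sensor, could carry an intact signal and be stopped by something else. We would then credit a harmless substitution with blocking transport.

Here the obstacle is the drawer, so changing linkers is not the remedy. Even wild-type SCY1-GFP stays stromal in darkness. Reaching thylakoids takes light, probably to strengthen the proton motive force. The proposed result would establish only import and release into the stroma.

1. Schedule the donors' 12-hour day to span the incubation.
2. Incubate mutants and wild type under growth lights for 12 hours at 22 °C, keeping dark duplicates to assess import.
3. Call a mutant defective only if it misses the thylakoids in light, whether left in the stroma or diverted to the envelope, while wild type overlaps chlorophyll.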